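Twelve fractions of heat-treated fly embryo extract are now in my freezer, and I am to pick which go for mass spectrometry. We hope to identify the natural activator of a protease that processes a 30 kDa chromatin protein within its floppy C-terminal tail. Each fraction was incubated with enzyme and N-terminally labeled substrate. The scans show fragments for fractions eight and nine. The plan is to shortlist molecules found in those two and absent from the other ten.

This subtraction depends on the other ten being truly inactive. Our dye is on the end that stays behind, so a fraction that triggers a 2 kDa nip would leave a fully fluorescent 28 kDa product, easily mistaken for starting material. I would then strike a real activator off the shortlist. Fractions eight and nine only demonstrate that we detect deep cuts.

I don't know that any fraction behaves this way, so I will rescreen before submitting samples. The substrate needs its sole dye on a cysteine at the far end of the C-terminal tail, with leftover dye removed. I will run two-hour time courses on Tris-Tricine gels, leave the front on, and scan right to the bottom before staining.

Each fraction gets a control without our protease, and the protease gets one without any fraction. Any product that outgrows both as the parent weakens marks that fraction as active, even a lone tiny peptide. All such fractions go for identification, grouped by fragment pattern. Only those that remain negative can serve as background.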